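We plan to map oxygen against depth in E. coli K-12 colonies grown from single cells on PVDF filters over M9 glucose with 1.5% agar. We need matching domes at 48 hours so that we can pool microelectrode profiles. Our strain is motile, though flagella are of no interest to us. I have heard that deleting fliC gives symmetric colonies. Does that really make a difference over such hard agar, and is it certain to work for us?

Yes, it makes a difference. In at least one motile K-12 strain, colonies grown this way are asymmetric by 24 hours, while ΔfliC colonies are symmetric and reproducible. For a different line, you need to confirm the benefit.

Examine about 20 of your own colonies for roundness and size at 24 and 48 hours. If they are round and consistent, keep your strain. If they are irregular, grow a matched ΔfliC strain beside them. Provided it is rounder and less variable, use it for every oxygen map, controls included.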